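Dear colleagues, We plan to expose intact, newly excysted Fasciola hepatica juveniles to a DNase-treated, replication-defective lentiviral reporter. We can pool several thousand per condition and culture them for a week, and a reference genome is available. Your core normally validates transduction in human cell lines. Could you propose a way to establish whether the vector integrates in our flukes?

With animals so small, DNA yield would ordinarily be the worry, but your pools should be ample.

What affects our choice is the move from cell lines to whole organisms. We normally confirm a signal by blocking it with an antiretroviral, and an animal that keeps the drug from its target would make real transduction look spurious.

Intact schistosome larvae can give undiminished provirus signals under these drugs, even ones needing no activation, while sequencing supports integration. Exclusion or export may be responsible. Your flukes also have a tegument, so we suspect the same false negative, though only a direct test of their sensitivity would tell.

We therefore propose comparing active vector with an identical dose held at 65°C for two hours. Harvest at 24–48 hours for early and late cDNA, which should be near background with heated vector. We will then sequence vector–genome junctions, accepting the vector end plus at least 30 uniquely mapped fluke bases at mapping quality 30. You can add an exploratory nevirapine group, and we'll check the same stocks in human cells, but our verdict will rest on heat sensitivity and authentic junctions.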